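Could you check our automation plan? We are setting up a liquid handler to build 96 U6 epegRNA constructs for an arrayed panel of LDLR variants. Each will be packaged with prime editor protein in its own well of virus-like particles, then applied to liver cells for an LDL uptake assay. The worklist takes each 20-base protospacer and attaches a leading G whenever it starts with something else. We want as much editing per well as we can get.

Change the worklist so that every spacer stays 20 nucleotides long. Leave G-starting protospacers alone. For the others, keep the native first base, even T, and ideally add a well with that base swapped for G. Confirm that the backbone contributes no further G.

Particles deliver editor only briefly, and an overhang probably impairs loading of already scarce guide, costing some targets around three- to fivefold in editing. Few targets have been examined, so pilot both designs against extended spacers at several sites, using equal, nonsaturating particle doses.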